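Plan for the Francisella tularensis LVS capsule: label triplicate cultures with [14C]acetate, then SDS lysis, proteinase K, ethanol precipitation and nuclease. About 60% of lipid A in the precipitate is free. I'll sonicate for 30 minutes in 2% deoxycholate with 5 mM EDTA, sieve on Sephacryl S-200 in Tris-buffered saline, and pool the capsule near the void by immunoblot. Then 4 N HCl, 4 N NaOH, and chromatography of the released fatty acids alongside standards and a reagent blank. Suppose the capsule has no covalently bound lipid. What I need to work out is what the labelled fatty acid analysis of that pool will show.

The pool will probably still yield labelled fatty acids, even with no lipid attached to the capsule. I expect the Francisella lipid A pattern, mainly 3-hydroxy C18:0, with 3-hydroxy C16:0 and C16:0.

The question is whether free lipid A stays dispersed during sieving. Deoxycholate and EDTA will break up its aggregates in the sample, but the column buffer contains no detergent. As deoxycholate is diluted and left behind, lipid A will reassemble into aggregates large enough to run near the S-200 void with the capsule. With so much free lipid A present, even modest carryover should be detectable. The capsule immunoblot won't reveal it, and neither will the reagent blank. Hydrolysis will then release its ester- and amide-linked chains, mimicking a lipid anchor.

I should equilibrate and run the column in about 0.25% deoxycholate with EDTA and 0.2 M NaCl, at pH 8 or slightly above. I should also run labelled free lipid A mixed with unlabelled capsule to confirm that they separate. Under those conditions, a lipid-free capsule should give fatty acid counts near background.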